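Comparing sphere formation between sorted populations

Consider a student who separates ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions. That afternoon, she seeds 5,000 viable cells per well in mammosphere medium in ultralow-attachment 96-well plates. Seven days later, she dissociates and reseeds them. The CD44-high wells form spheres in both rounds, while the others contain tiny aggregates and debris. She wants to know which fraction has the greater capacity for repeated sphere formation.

The usual reading is correct, and the CD44-high/CD24-low fraction has the greater capacity. Count spheres using one size threshold, divide by the viable cells seeded, and multiply by 100. Report this percentage for each round across independent sorts, remembering that aggregation prevents treating every sphere as a clone.

Mammosphere medium causes trouble when it is used to expand sorted fractions on adherent plastic. There, stem-like cells yield epithelial CD24-high offspring within about 14 days and the non-stem culture dies, spoiling any later comparison. For that job, attached growth in supplemented medium containing 10% serum can preserve both phenotypes for roughly a month. Because laboratories report differing outcomes, anyone planning such an expansion should first follow viability, markers and morphology for two weeks.

This student's cells went directly from the sorter into ultralow-attachment wells. No attached growth intervened to change the starting populations, and failure to thrive in suspension is part of what she is measuring. She should keep her medium and proceed with the counts.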